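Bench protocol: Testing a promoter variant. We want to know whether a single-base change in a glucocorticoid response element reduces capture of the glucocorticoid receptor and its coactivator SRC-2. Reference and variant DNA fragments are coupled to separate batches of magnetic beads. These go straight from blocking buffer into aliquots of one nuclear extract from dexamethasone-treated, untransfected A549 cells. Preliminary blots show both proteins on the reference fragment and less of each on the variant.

Use the ordinary matched comparison. Separate input optimization matters when beads are preloaded with purified factor, since too much can depress coactivator recovery. Here all receptor comes from the same extract, so there is no added dose to overshoot.

1. Verify equal DNA coupling, because fewer templates would mimic weaker binding.
2. Give every tube the same extract amount, dexamethasone concentration, volume, incubation and washes, so that only the DNA differs.
3. Include a fragment lacking the element to measure background.
4. Run the eluates on one gel with an extract sample. Probe for receptor, SRC-2 and a protein that binds the DNA beads independently of receptor, which reveals uneven bead recovery.
5. Quantify unsaturated bands, subtract background and express each variant signal relative to the reference. Repeat in three independent pulldowns to assess variability.
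6. Read a parallel loss of receptor and SRC-2 as consistent with the variant binding less receptor and therefore capturing less coactivator. Confirm in cells before claiming an effect on the gene, because these fragments lack native chromatin.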